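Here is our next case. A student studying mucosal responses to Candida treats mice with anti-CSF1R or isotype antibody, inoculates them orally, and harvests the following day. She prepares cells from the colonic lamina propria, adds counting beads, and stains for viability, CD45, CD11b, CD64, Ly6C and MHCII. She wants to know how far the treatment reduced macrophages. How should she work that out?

You may remember the trouble with carrying such assumptions into the infected tongue. There, brief blockade appears to remove Langerin⁺ dendritic cells, which are themselves CD64-high, and leave Langerin⁻ macrophage-like cells in place. But her cells come from colon, where CD64 is a well-established macrophage marker and macrophages are known to depend on CSF1R.

So she proceeds as usual. She gates live CD45⁺CD11b⁺CD64⁺ cells, takes the Ly6C⁻MHCII⁺ fraction, and converts events to absolute numbers with her beads. One minus the ratio of treated to isotype counts gives the fraction depleted.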